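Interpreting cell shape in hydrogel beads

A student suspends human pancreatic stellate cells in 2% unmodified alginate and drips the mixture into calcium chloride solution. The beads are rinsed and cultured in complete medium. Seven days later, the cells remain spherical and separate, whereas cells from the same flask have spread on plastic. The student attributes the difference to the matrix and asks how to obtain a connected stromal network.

The usual response is to make the matrix more permissive, and its weakness is that it assumes round cells are healthy. That assumption can fail in gelatin methacryloyl crosslinked with LAP and 405 nm light, where apparently mild curing can be lethal to stellate cells, probably because it generates radicals. In that system, a two-hour incubation with 5 mM N-acetylcysteine, washed away before embedding, gives partial protection and allows networks by day 7 without preventing gelation.

Calcium, however, crosslinks alginate ionically. The process produces no radicals, so antioxidant pretreatment is unnecessary and the student's explanation is the appropriate one. Unmodified alginate lacks sites for integrin attachment, and mammalian cells cannot digest it. Living cells are expected to stay round inside it.

The student should therefore change the matrix. A straightforward choice is neutralized collagen I, set at 37 °C, which cells can grip and remodel. Seed both materials at the same density, include the customary viability stain, and compare process length and cell contacts over a week.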